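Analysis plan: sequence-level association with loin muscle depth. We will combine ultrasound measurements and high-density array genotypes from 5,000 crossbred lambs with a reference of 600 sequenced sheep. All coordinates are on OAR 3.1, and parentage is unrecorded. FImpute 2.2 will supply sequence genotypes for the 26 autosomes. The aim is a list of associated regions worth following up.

Standard filtering alone will not be sufficient. With this setup, a short segment can terminate the run for all of chromosome 10, and a high overall accuracy can conceal several megabases of unreliable calls. We will therefore proceed as follows.

1. After the usual variant filters, we will delete chromosome 10 positions from 70 to 74 Mb in both the reference and target files. This allows the chromosome to complete.

2. All other filtered variants will be submitted. No region will be dropped merely for having sparse array coverage or abundant sequence variants, since such regions do not always halt the program.

3. We will divide the 600 sequenced sheep into five groups of 120. Each group in turn will be masked to the array markers and imputed from the remaining 480, so that no animal serves as its own reference.

4. For each variant absent from the array, we will calculate the correlation between sequenced and imputed genotypes, and then average these correlations in non-overlapping 1-Mb windows.

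5. Windows lying far beneath the others will be flagged, with 0.7 as an approximate benchmark. We expect the major histocompatibility complex, at about 25–28 Mb on chromosome 20, to be among them. Flagged windows will stay in the scan.

6. Should intact autosomes be required, we will phase with Eagle and impute with Minimac3, whose calls are similarly accurate. It also handles the chromosome 10 segment very poorly, so we would retain only variants with a Minimac3 R² above 0.4. That brings almost every window above 0.9, while sacrificing about a third of intergenic and two-thirds of missense variants.

The FImpute results will list chromosome 10 at 70–74 Mb as unimputed, so that the gap is not mistaken for an absence of effects. Every muscle depth peak will be reported with its window accuracy, and peaks in flagged windows will be treated as provisional.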